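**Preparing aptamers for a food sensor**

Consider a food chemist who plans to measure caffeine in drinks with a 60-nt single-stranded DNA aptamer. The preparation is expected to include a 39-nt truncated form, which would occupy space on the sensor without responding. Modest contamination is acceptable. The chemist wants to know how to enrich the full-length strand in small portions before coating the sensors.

Conventional SPRI purification cannot distinguish such short strands, but adding a controlled amount of isopropanol captures the longer one preferentially. Choose a concentration between those giving half recovery of each strand. Here, try 41% isopropanol and 7.5% PEG, made from 50 µl of sample, 87 µl of beads containing 20% PEG and 95 µl of isopropanol. More alcohol improves recovery at the expense of purity. Because other buffers and beads may shift the cutoff, measure each strand's recovery separately at 41% and three points either side. If the enrichment suffices, omit gel purification.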